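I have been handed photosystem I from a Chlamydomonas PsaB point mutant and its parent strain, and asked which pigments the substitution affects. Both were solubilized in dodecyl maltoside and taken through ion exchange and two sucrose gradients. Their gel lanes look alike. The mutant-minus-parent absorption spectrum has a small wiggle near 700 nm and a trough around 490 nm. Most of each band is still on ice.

I am tempted to write "lost carotene", but extra carotenoid clinging to the parent's complexes would give the same trough. Gels say nothing about that, HPLC pools loose and integral pigment, and replicates could repeat the same carryover. I need to see what survives another purification.

I'll dilute both bands twofold with sucrose-free buffer and spin them side by side on fresh 10–30% sucrose gradients at 240,000 × g for 12 hours. I'll keep dodecyl maltoside at 0.05%, since harsher treatment could strip integral pigments. Then I'll collect the same bands and remeasure as before.

For both stages, I'll divide each baseline-corrected spectrum by its 550–750 nm area, multiply by its chlorophyll count, and subtract parent from mutant. Overlaying those differences is the real test. If the trough disappears while the wiggle holds, it was loose pigment. If it merely shrinks, I'll spin again. If the wiggle changes too, I'll suspect damage or free chlorophyll. Only stable features larger than the variation between parent preparations become candidates, and a stable trough still needs pigment analysis of the repurified material.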